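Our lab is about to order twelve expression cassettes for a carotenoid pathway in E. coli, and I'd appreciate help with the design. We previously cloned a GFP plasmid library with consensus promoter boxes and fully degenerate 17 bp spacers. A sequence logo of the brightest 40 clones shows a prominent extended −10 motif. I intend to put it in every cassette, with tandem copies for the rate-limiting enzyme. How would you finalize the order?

Your logo describes promoters that allowed a colony to grow. With this architecture, most variants may fail that test, even if translation is weak, and a motif can become common because it turns transcription down. The extended −10 helps poor promoters, but beside consensus boxes, tandem copies can reduce output. Hindered polymerase escape is the likely reason, though the evidence is thin.

Before ordering, take these steps.

1. Remake the library in parallel with a 15 bp spacer pool and a pool with no boxes. Use replicate assemblies, equal DNA and one lot of cells.
2. Divide the library's colony number by that of each control. A ratio below one by more than replicate error points to selection.
3. Sequence several dozen clones per pool, regardless of brightness. Compare the motif's frequency with the no-box pool and the chance value of 1/16.
4. Fix one or two copies in otherwise random spacers, and measure both yield and fluorescence.

If the motif restores colonies while reducing signal, it is acting as a damper, and doubling it could starve your rate-limiting step.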